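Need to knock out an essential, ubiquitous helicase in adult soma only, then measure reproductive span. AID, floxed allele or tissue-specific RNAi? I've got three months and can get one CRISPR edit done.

Use AID. Assuming this is C. elegans, it gives you adult onset and depletion within hours from one edit. Floxing usually takes two insertions and leaves existing protein behind, while RNAi is slow, partial and hard to keep out of the germline.

Add an AID*::GFP tag at the endogenous locus, on whichever terminus is clear of conserved domains and shared by all isoforms. Inject directly into an existing somatic TIR1 strain to save a cross. I'd choose TIR1(F74G) with 5-Ph-IAA, since it has much less drug-independent degradation, which matters for an essential protein.

- In weeks 1 to 5, make and sequence the edit, and check that homozygotes have normal broods without drug.
- In weeks 6 and 7, test depletion, starting around 5 µM 5-Ph-IAA in the plates. The usual eft-3p driver can also deplete germline protein, which could itself end reproduction. This varies between labs and may not affect your strain, so measure germ cell GFP against tagged worms without TIR1, over the full treatment period. If it drops, lower the dose or switch to tissue-specific drivers, and recheck.
- In weeks 8 to 12, run two or three overlapping replicates. Start drug in young adults, with about 30 singled worms per condition at 20°C, and transfer daily until laying stops.

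Include the tagged TIR1 strain on vehicle, plus TIR1 alone with and without drug. If time allows, cross in a germline TIR1(F74G) driver to see what germline loss alone does. Self-fertile span is largely limited by sperm, so mate with young wild-type males if reproductive aging is your question.

Record deaths and bagging separately, since losing this helicase may kill mothers before they stop reproducing. Count eggs as well as hatchlings, because drug reaching the embryos could kill them and mimic an early end to fertility.

If the tag impairs function, try the other terminus or a smaller AID*::FLAG tag. Ordering both designs now is cheap insurance. Should the edit fail altogether, fall back on adult-onset feeding RNAi in tissue-specific rde-1 rescue strains, accepting that you'll test one tissue at a time.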